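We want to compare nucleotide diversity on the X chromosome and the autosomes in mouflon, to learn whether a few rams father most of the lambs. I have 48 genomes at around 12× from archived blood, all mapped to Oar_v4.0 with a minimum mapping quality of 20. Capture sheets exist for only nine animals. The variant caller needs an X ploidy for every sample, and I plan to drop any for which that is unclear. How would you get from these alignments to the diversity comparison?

Spend your care on the ploidy file, because it decides which animals enter the analysis. On Oar_v4.0, expect female X coverage to be about a quarter below theory, with males also somewhat low, even at your depth. A sexing tool that requires the human lower bound of 0.80 would mark typical ewes as unclear. You would then discard the very animals that contribute two X chromosomes each.

1. Convert the filtered counts to reads per base for each chromosome. Within each animal, divide the X density by each autosome's density in turn.
2. Take the mean of those 26 numbers, called Rx, and calculate SE as their standard deviation over √26.
3. Graph all 48 values and look for two distinct groups. If there is just one, anchor it with animals of known sex, since clustering would divide it regardless.
4. Fit k-means with two centres. Treat the higher group as XX despite its distance from 1.0, and check that its centre is close to double the other.
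5. Choose one limit below the female group and another above the male group, keeping a buffer between them. Try Rx − 1.96 × SE > 0.65 for XX and Rx + 1.96 × SE < 0.50 for XY first. Animals passing neither test remain undetermined.
6. Compare the assignments with your nine capture sheets, as these limits lack independent validation. Reserve contamination and karyotype enquiries for animals outside both groups. Plenty of rams, hardly any ewes and a compact block of unknowns point to badly placed limits.
7. Mask the pseudoautosomal region, then call X as diploid in ewes and haploid in rams. Base X depth filters on the depth actually seen in each sex.
8. Estimate diversity per callable site, including invariant sites, for X and autosomes in the same animals.

The neutral expectation for the diversity ratio is 0.75 with equal breeding numbers, a figure unrelated to the coverage shift. Having few sires tends to raise it, although population history and selection also affect it.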